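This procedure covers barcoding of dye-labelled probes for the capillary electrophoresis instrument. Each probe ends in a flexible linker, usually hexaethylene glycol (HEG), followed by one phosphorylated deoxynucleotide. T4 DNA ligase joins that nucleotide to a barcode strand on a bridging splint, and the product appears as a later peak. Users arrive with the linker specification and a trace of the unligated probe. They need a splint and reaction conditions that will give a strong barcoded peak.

1. Estimate the linker's typical span by multiplying its extended phosphate-to-phosphate length by 0.79. For HEG, 24.5 Å gives about 19 Å. A flexible chain is rarely fully stretched.

2. Match the unpaired splint bases to that span. For n stacked bases, set m = n + 1 and calculate d = √[(3.3m)² + (20 sin(17.3° × m))²] in ångströms. Two bases give 18.6 Å and suit HEG. Treat this as a guide, but never omit the spacer, because ligation then becomes poor.

3. Make those bases thymidines. Steps 2 and 3 matter most. Adenines look attractive because they stack like a helix, but an overlong stack can hold the junction beyond reach, while thymidines can loop out. At six bases, expect adenines to cost you well over tenfold in product. The mechanism is inferred and has not been seen in structures.

4. Combine 3.3 µM probe, 4 µM ligase and 1.25 equivalents each of splint and barcode at 20°C. Excess enzyme means that each ligase need act only once.

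5. Keep ATP at or below 33 µM. Higher levels strand the adenylated intermediate, probably because released ligase recharges before sealing.

6. Sample over six hours, or 20 for a long spacer, and quantify probe, adenylate and product. Confirm peak identities on a denaturing gel, where adenylate runs about one nucleotide above the probe. Mostly unreacted probe points to the spacer. Accumulating adenylate calls for less ATP, a pairing check or more time.

7. Include a mismatched splint to check specificity. Expect roughly 100-fold less product, but remember that tethered dT can ligate efficiently opposite G.

8. Calibrate every tethered base, since dA and dT can be much slower than dC and dG. For other linkers, test the calculated spacer and its neighbors, because this guidance rests on one ligase, one tether and one short junction.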